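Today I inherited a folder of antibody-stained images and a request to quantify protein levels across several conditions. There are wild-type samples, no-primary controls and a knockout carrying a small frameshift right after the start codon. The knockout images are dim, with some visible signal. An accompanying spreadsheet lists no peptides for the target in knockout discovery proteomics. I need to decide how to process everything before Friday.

Most people would start by subtracting the knockout, but I could erase real protein that way. Such early frameshifts can leave perhaps a tenth of normal expression, probably through downstream initiation, without yielding identified peptides. That estimate rests on one protein, so I need to check ours. I will request a verified, transcript-free gene deletion, stain all three genotypes together, and calculate (frameshift − deletion)/(wild type − deletion) from unsaturated means. For Friday, I will subtract only no-primary background and flag the remainder as possible residual protein.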